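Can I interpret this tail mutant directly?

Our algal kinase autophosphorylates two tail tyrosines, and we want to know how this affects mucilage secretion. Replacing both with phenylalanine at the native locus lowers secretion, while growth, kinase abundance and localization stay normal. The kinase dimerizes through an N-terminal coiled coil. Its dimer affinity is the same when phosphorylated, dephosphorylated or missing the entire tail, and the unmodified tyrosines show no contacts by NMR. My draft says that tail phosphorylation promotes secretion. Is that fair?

Yes, that is a reasonable reading.

Phenylalanine becomes misleading when the unmodified tyrosine's hydroxyl does structural work. In Wzc-like bacterial kinases, for example, it can fasten the tail to an adjacent subunit. Either phosphorylation or substitution can then release the tail, so the mutant may imitate the phosphorylated state. In that situation you would determine the direction with intact tails, using a catalytically dead kinase, a phosphatase mutant and their combination.

Your dimer is equally stable with no tail at all, and the tyrosines make no detectable contacts. The interaction that would cause the reversal is absent, so you can treat phenylalanine as the usual stand-in for unphosphorylated tyrosine.

Report mucilage per cell for independent cultures of mutant and parent, with the uncertainty on the difference. Show the abundance and localization controls, and mention the dimer measurements when explaining your choice of mutation. Then state that the reduced secretion supports a stimulatory role for phosphorylation at these sites. Single substitutions can tell you which tyrosine matters more.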